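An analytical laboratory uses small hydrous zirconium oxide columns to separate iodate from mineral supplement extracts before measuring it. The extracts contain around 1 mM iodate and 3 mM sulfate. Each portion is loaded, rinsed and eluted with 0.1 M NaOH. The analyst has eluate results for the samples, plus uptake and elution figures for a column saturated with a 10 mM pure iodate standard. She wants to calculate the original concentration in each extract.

The calculation follows from where the iodate goes. A sample of volume V and concentration C₀ supplies C₀V. An amount L escapes during loading and rinsing, so the amount bound is B = C₀V − L. If a fraction R of that elutes, the measured amount is E = RB. Rearranging gives

C₀ = (E/R + L)/V.

Everything turns on using an R that belongs to the samples. Saturation with concentrated pure iodate leaves something like a sixth of the bound amount resistant to alkali. With more dilute iodate and sulfate present, that residue largely vanishes and R is usually near one. Dividing by the standard's recovery would then inflate the bound amount by about a fifth.

Adding back the standard's residue per gram is worse. That amount can rival everything a sample deposits, so it could double the answer. It assumes that resistant sites always fill first, which resistance to elution does not show. Sulfate may occupy those sites, or concentrated iodate may promote the binding. The mechanism remains unsettled.

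Determine R under sample conditions instead.

1. Prepare a known iodate solution matching the extracts in concentration, pH, sulfate and other major components. Chloride or nitrate cannot replace sulfate, since they compete too weakly.
2. Load fresh oxide using the sample volume and flow rate, then rinse briefly. Assay all the outflow to obtain L, and calculate B.
3. Elute with 0.1 M NaOH until release is negligible, and calculate R = E/B. Verify any deficit by measuring iodine on the packing.
4. Rinse, then run 0.1 M HCl through until its pH emerges unchanged. Repeat for several cycles, keeping a separate R for first use, which can be lower.
5. Insert the appropriate R and each sample's own E and L into the equation. Measuring L matters because capacity is much lower in these extracts.

Validate trace-level samples separately, since nearly complete recovery is not established at those concentrations.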